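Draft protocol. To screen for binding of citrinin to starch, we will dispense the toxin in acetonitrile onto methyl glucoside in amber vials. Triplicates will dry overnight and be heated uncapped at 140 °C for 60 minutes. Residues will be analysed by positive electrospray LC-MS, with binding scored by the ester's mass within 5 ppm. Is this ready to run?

Comments. The material named in the aim never enters the vials. Whenever a substitute is tested, a negative may reflect only the substitute's chemistry. With citrinin, methyl glucoside misleads in just this way: toxin disappears, yet hardly any conjugate can be identified, and nobody knows why. The screen would probably report no binding even though starch forms conjugates. The target mass adds a second route to a false negative, since the intact ester is scarcely detectable. Please revise as follows.

1. Dry 200 µg citrinin onto 100 mg soluble starch and heat as drafted, including starch-only and citrinin-only vials.
2. Digest with 100 µL heat-stable α-amylase in 2 mL water for 30 minutes at 95 °C.
3. Mix cooled supernatant with four volumes of acetonitrile, centrifuge, and dilute to 40% acetonitrile.
4. Search for citrinin plus sugar minus water and CO₂, at m/z 369.154 and 531.207.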